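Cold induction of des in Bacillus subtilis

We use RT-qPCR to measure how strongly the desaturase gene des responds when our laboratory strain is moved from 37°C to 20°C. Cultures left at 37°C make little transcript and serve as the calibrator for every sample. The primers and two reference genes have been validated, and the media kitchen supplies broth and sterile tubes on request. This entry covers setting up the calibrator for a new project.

1. Write "glass" on the request for every growth vessel, starters included. "Sterile tubes" may bring disposables, and some plastics can switch on a gene that temperature should keep off. This happens with *Rhodococcus equi* vapA, although the evidence is narrow and des needs its own test.
2. Grow three independent calibrators and their cold-shifted partners in glass. Every result is divided by the calibrator, so a tenfold rise there makes induction look ten times weaker.
3. Before adopting a plastic tube, grow 37°C cultures in several tubes from each lot alongside glass. Match fill, shaking and harvest density so that these cannot explain a difference.
4. For each gene, calculate Q = A^(Cq of 37°C glass − Cq of sample), where A is the measured amplification factor per cycle. Divide the des Q by the geometric mean Q of the reference genes to correct for RNA input.
5. Approve only lots that match glass within replicate variation, and log their numbers. Test each new lot, because lots sold under one catalogue number can behave differently.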